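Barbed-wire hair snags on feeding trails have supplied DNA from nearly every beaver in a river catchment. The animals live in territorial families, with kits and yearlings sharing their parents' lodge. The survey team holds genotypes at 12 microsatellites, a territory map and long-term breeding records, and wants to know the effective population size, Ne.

Most people would first remove relatives over long distances, reasoning that Ne varies inversely with sibling frequency. But surplus kin arise from young staying home, so the surplus extends about one territory. Wider removal also discards settled breeders, shrinks the sample and can substantially lower sibship Ne.

It follows that you should thin first-degree pairs within one territory length before running COLONY. Beavers need their own calibration, so compare several distances against (kN − 1)/(k − 1 + V/k), where N counts territorial adults and k and V are the mean and variance of lifetime offspring gaining territories.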